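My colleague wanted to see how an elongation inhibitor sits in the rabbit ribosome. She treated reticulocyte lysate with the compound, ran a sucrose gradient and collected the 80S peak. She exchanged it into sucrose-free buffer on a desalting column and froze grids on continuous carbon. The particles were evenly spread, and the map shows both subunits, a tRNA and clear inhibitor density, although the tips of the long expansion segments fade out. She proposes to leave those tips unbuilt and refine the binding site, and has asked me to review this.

Whether a ribosome sample tolerates losing its sucrose depends on its assembly state. Isolated subunits can clump or lose peripheral rRNA order when the sugar is removed, even while their cores refine beautifully. For those, one would keep about 12% sucrose during concentration and about 1.2% on the grid, and try more before giving absent density a biological meaning.

Her particles, however, came from the 80S peak, and the map confirms that the subunits are joined around a tRNA. Assembled ribosomes are routinely frozen without sucrose, so the desalting column was a sensible way to improve contrast. Fading at the ends of long expansion segments is ordinary in such maps because these extensions move.

She should therefore proceed as proposed. She can fit the inhibitor, refine it together with the surrounding nucleotides, and check the geometry, local resolution and agreement with both half-maps. The unsupported tips should stay out of the model and be listed as unresolved. I see no reason to request another preparation.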